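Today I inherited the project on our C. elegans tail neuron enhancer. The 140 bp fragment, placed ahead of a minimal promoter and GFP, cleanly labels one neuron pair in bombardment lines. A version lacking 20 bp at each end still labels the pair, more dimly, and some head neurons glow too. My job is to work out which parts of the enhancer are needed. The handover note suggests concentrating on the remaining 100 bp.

Those head neurons bother me. The short piece might be hitting the pair through general neuronal activity, so I cannot infer that the ends are unimportant in the intact enhancer. Replacing them could even extinguish GFP, since it creates different spacing and junctions from cutting them off. I do not know how common that is, so I need to test it here.

With the 140 bp fragment as my reference, I will first delete each end and both, then replace the same stretches at equal length. I will score the pair and other neurons separately. Dark constructs will need several independent, marker-positive lines viewed beside the reference.

If the two approaches disagree, I will try a second replacement and intermediate native lengths. Silence from each end separately would make an accidental repressor site less plausible.

After that I can reverse the core, split it and mutate blocks to look for activating and repressing parts, repeating useful mutations in the reference. Each conclusion will name the construct it holds for, and the endogenous locus will remain an open question.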